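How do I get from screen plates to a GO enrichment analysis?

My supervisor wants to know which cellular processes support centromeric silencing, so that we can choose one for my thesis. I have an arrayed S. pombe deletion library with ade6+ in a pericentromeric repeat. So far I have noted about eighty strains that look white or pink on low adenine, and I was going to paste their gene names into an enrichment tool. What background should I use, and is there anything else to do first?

Use the deletions you successfully scored as the background, but rebuild the hit list first, because that matters more. White colonies are good candidates. Pink ones are poorly enriched for silencing genes, possibly because many deletions change pigmentation, so your analysis could steer you towards an irrelevant process. Intermediate growth without adenine is roughly four times richer in known silencing genes than intermediate colour.

1. Pin the whole library, not just your eighty strains, in quadruplicate on PMG lacking adenine but containing the other required supplements. Include wild type, clr4Δ as a strong control and sir2Δ as a mild one. Make an adenine-supplemented copy to reveal poor growers.
2. Incubate at 32°C for about five days, adjusting until sir2Δ is distinct from wild type.
3. Give each strain a size score: 1 for strong, 2 for intermediate, 3 for slightly above wild type and 4 for wild type.
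4. List every 1 and 2, even if it was red. Do not top up with pinks to give the software more genes.
5. Divide known silencing genes by total strains for each growth and colour class. Extend the list until known genes stop appearing, and make sure mild ones are present. The evidence favouring growth is narrow, so this check matters, especially at a different insertion site.
6. Verify deletions by PCR in your hits and in any known genes you missed, as some may still be intact.
7. Measure native centromeric transcripts by RT-qPCR, requiring at least twice the wild-type level. Retest negatives with ura4+ at the same site to distinguish adenine-specific artefacts from general effects on reporters.
8. Run the enrichment on the confirmed genes, correcting for multiple testing.

Do not treat an absent process as unimportant. Growth can miss weak effects, such as those of SHREC mutants, and this screen says nothing about essential genes or enhanced silencing.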